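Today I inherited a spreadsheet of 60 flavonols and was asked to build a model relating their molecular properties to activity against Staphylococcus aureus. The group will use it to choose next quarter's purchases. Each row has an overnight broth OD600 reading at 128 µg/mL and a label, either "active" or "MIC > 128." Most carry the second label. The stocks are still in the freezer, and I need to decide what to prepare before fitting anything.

These labels arise when someone sees growth at one dose and assumes weaker doses also fail. But some flavonols can inhibit narrowly, with growth returning at two to four times the MIC, so my model could learn to reject potent compounds. Others need high doses or kill outright. I will relabel the negatives "MIC not determined," request twofold series across 8–512 µg/mL, and count reproducible inhibition at any concentration as activity. Since laboratories disagree even on individual compounds, I need every well read against our strain before I fit anything.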